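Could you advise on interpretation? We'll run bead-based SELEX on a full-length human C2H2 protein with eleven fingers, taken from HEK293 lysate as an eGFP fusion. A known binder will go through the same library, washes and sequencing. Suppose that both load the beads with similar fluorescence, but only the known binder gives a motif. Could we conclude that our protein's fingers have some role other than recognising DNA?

A failed selection procedure would be most people's first thought, but a motif from your known binder would dispose of that.

My concern is that equal loading is being taken for equal readiness to work. A sign from partway through a process can't vouch for the remainder, and tends to make things look better than they are. In Hydra, gadolinium increases the cups that cells form to take in fluid, without detectably increasing dye-filled vesicles. Why is unresolved, but cups are plainly a poor guide to that readout.

Your glowing beads are like those cups. They show captured tag, and leave the state of the fingers untested. You would be overrating the preparation, and might send a real DNA-binding protein off to the wrong field.

So no, you couldn't. Despite being the native host, human cells give a motif for only about one in six of these proteins, and the failures can be just as bright. Wheat germ extract does roughly three times better, though the explanation is unknown. Begin there, with both full-length and array-only constructs in an SP6 vector carrying N-terminal eGFP. Use 5 µL of coupled reaction per selection per cycle, and confirm any motif independently or by replication. Keep your lysate as the fallback, and if both sources fail, report specificity as undetermined.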